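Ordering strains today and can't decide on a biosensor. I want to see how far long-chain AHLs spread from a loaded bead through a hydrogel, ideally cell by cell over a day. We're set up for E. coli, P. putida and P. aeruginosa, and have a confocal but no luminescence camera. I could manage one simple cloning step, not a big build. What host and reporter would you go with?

I'd order E. coli carrying a LasR-based unstable GFP sensor, such as pMHLAS, which has lasR and a lasB-gfp(ASV) fusion. Assuming your bead holds 3-oxo-C12-HSL or a close relative, it should respond at nanomolar concentrations and give single-cell confocal signals without cloning.

E. coli makes no AHLs and should disturb the gradient least. P. aeruginosa makes its own unless you use a synthase mutant, and also has acylases that degrade long chains. Some P. putida strains make or degrade them too. If you do order P. aeruginosa, choose a lasI mutant with chromosomal lasR intact, because a plasmid's Plac-lasR may supply too little receptor. It works in some strains, so test yours with and without AHL.

There are two good reasons to choose differently. If you mainly want the furthest distance reached, stable GFP is brighter and records cumulative exposure, whereas ASV lets you see the response fade. Fading can take hours depending on the host, so time it after a washout. If your gel needs a soil organism or room temperature, P. putida F117 with pKR-C12 is an established AHL-negative sensor for long chains. It is also a good backup to request today.

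For the first run, I'd do the following.

1. Use your one cloning step to add constitutive mCherry, or simply transform in a compatible plasmid, so that you can find and count uninduced cells.
2. Embed exponential cells at an OD600 of about 0.01 to 0.05 in minimal medium at 30 °C, which limits overgrowth. Expect small microcolonies by the end of the day.
3. Buffer at about pH 6.5 to 6.8 with 50 mM MOPS, because the lactone ring opens under alkaline conditions.
4. Keep the gel under about 1 mm thick, humid and exposed to air, since both fluorescent proteins need oxygen to mature.
5. Image outward from the bead every 20 to 30 minutes, alongside a solvent-only bead and gels containing uniform AHL in log steps from 0.1 nM to at least 10 µM. Sensitivity varies between setups, so confirm that the response plateaus.

Those uniform gels give you the detection threshold and response delay, both of which you need to interpret the front. Try several tenfold bead loadings as well, because an overloaded bead can light up the entire gel.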